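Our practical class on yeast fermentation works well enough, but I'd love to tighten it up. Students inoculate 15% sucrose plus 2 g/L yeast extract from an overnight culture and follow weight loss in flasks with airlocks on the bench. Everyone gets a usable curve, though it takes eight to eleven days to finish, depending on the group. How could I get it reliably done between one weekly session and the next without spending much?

Raise the yeast extract to 10 g/L, because your yeast is most likely short of nitrogen. Sucrose supplies none, and 2 g/L extract gives only around 100 mg/L in usable form, whereas a brisk fermentation of this much sugar wants 200 to 300. The extra extract also brings vitamins, minerals and some buffering, for just 1 g per 100 mL flask. If you have diammonium phosphate from a homebrew shop, 5 g/L extract plus 0.5 to 1 g/L of that is a cheaper alternative.

The spread between groups probably comes from inoculum size and bench temperature. Make one batch of medium and dispense one well-mixed starter, aiming for about 20 million cells per mL, typically a 10 to 20% inoculum. If growing the starter isn't part of the lesson, it is easier to use dried wine yeast at 1 g/L, rehydrated for 15 minutes in water at 35 °C.

Keep the flasks together at 25 to 28 °C, since teaching labs often cool down at night and over weekends. A plastic tub of water with an aquarium heater will do, provided students dry the flasks before weighing. Leave at least a third of each flask empty for foam, and have everyone swirl before each reading to release dissolved carbon dioxide.

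I'd expect these changes to bring the finish to around four to six days. Before the next class, try duplicate flasks at 2, 5 and 10 g/L extract, both on the bench and in the tub, and pick the cheapest combination that finishes by day six. A finished flask should have lost about 7 to 7.5 g per 100 mL, and a water-only flask with an airlock lets you correct for evaporation. If it still runs late, drop the sucrose to 12% and expect just under 6 g.

Much of the loss will now happen in the first three days, so start early in the week and schedule two weighings a day for that stretch.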